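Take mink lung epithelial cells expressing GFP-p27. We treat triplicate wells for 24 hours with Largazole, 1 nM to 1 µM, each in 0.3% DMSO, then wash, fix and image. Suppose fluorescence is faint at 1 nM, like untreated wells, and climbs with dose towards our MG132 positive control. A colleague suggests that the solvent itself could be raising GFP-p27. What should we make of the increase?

We should read the increase as a dose-dependent accumulation of GFP-p27 caused by Largazole. The solvent cannot account for this pattern.

DMSO can stress cells and alter their growth, particularly at around a percent or more, but to produce our rising curve it would have to rise along with the drug. Every well in the series contains the same 0.3% for the same 24 hours, while Largazole varies a thousandfold. Whatever the solvent contributes at 1 µM, it also contributes at 1 nM.

The low end of the series tells us how large that contribution could be. Our 1 nM wells receive the full amount of DMSO and are as faint as untreated wells. If 0.3% DMSO appreciably raised GFP-p27, whether by stressing the cells or slowing protein degradation, those wells would already be brighter. Any effect of the solvent alone is therefore too small to see in this assay, as we would expect for a concentration that most cultured lines tolerate well.

MG132 shows how the reporter responds when its destruction by the proteasome is blocked, giving us a benchmark for strong accumulation. Approaching that brightness does not require Largazole to act at the same step, but it does tell us that the response is substantial. We can tell our colleague that Largazole raises GFP-p27 in these cells, with little or no effect at 1 nM and levels nearing the positive control at the higher doses.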